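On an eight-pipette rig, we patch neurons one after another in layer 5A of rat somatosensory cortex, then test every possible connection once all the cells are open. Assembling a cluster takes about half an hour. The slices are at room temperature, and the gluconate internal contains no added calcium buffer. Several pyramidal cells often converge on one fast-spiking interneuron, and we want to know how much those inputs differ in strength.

Compare inputs at equal times after each pyramidal cell's own break-in. To see why, write the amplitude of input i at time t as A_i(t) = S_i × g(t − b_i), where S_i is its initial strength, b_i is its break-in time and g describes drift. Here g climbs from 1 to nearly 2 over 20–30 minutes, apparently because presynaptic dialysis raises release probability even without chelator. Failures and paired-pulse ratio decline alongside.

Dividing two simultaneously measured inputs gives S_1/S_2 multiplied by g(t − b_1)/g(t − b_2). Identical synapses can thus differ almost twofold through patching order alone. Assuming a shared curve, that factor cancels at matched dialysis times or at plateau. So patch interneurons first, test each pyramidal cell immediately, and retest after 30 minutes. Report both values, treating the early one as probably closer to the intact synapse.

Verify whose clock g follows, since the evidence is sparse and related synapses are poor guides: the layer 2/3 counterpart stays flat. After holding a pair for 45 minutes, exchange just the pyramidal cell or, separately, just the interneuron. The exchange that restarts the climb identifies the likely source.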